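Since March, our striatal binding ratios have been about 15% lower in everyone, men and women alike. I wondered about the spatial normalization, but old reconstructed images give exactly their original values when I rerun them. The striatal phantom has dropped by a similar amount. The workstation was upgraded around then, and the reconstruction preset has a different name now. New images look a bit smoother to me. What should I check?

Your best bet is that the upgrade changed the reconstruction, most likely to a stronger post-filter or fewer OSEM updates. Either blurs counts out of the striatum and lowers binding ratios. The phantom drop rules out your subjects, and the reruns clear the normalization.

The quickest test is to reconstruct a pre-March set of raw projections with the new preset. If its ratios fall by about 15%, you have your answer. Compare the old and new settings, starting with filter type, cutoff and order, or Gaussian width. Check the units too, since cycles/cm, cycles/pixel and fractions of Nyquist are easily confused. Then compare iterations times subsets, resolution recovery, scatter correction and attenuation correction. Losing scatter correction could alone produce a drop this large. Old DICOM headers or the vendor's backup may preserve the original settings.

If the old projections give their original values, look at acquisition instead: orbit radius, collimator, zoom, the 159 keV energy window and center of rotation.

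Once you have restored the settings, confirm them on the phantom and reconstruct everything since March again. If you cannot match the old preset, reprocess all scans with the new one, remembering that your normal database must match. A phantom-derived calibration across several filling ratios is the last resort. Export the raw projections now, before they are purged.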